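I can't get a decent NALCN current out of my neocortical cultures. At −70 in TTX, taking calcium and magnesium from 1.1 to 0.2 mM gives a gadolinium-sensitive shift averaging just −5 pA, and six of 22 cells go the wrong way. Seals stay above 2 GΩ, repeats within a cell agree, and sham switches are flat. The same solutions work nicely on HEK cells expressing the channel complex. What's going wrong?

Your controls cover the main technical faults, so I suspect masking. In neocortical neurons, lowering divalents can also recruit a voltage-dependent outward current that gadolinium blocks. Near rest it can cancel or outweigh NALCN, which would explain your six reversed cells. Measure where it is minimal:

1. In TTX, with leak subtraction off, apply 50 ms steps from −100 to −50 mV in 10 mV increments, averaging the last 5 ms.
2. Run both divalent levels, then both in 10 µM gadolinium, applied last since it washes out poorly.
3. Calculate D(V), the low minus normal current, minus that same difference in gadolinium. Reversal well below 0 mV indicates contamination.
4. If D(V)/V plateaus at the most negative steps, estimate the NALCN shift at −70 mV as 0.7 × D(−100). Otherwise, treat it as unresolved and try more negative steps.

This estimate could err either way. Gadolinium is nonselective, which can inflate it, while NALCN may lose conductance with hyperpolarization, making it too low. Inward current decaying during the steps is a warning. Report it beside the net current from all 22 cells, with confidence intervals in pA and pA/pF, showing each culture. The gap estimates the opposing current only if NALCN is ohmic.

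I'd also try these:

- Replace sodium with NMDG at both divalent levels to measure the standing sodium leak that your shift misses.
- Widen the step, since 0.2 mM leaves some block, for example from 2 mM calcium and 1 mM magnesium to 0.1 mM calcium without added magnesium. Keep exposures brief. The outward current may grow too.
- Use a cesium internal, checking whether it removes the outward current, and block NMDA, AMPA and GABA-A receptors. NMDA block matters particularly in low magnesium.
- Compare NALCN knockdown or knockout with matched controls to name the channel, using whichever protocol gives the largest signal.

If both D(−100) and the sodium-dependent current are only a few picoamps, I'd stop optimizing, as overexpressing HEK cells are no guide to native size. It could still matter, as 5 pA across 500 MΩ gives 2.5 mV. If you need a large native current for pharmacology, midbrain dopamine neurons are a better established preparation.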